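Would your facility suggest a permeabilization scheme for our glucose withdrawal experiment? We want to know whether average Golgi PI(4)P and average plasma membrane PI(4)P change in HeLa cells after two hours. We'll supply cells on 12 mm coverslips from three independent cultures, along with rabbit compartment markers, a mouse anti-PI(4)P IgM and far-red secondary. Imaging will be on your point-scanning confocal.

The customary scheme gives each pool its own preparation. Since conventions like this grow up around particular reagents, we first check that yours is the kind for which it was devised. With recombinant SNAP-P4C, splitting would waste samples and within-cell comparisons, because that probe labels both pools and endosomes in cold 0.5% saponin after warm paraformaldehyde/glutaraldehyde fixation.

You are sending an anti-lipid antibody, so the convention applies. It shows the Golgi after digitonin and the plasma membrane after saponin, largely missing the other pool each time.

Please provide two sets of coverslips from each culture, both containing fed and glucose-deprived samples. We'll run the standard digitonin Golgi protocol on one and the saponin plasma membrane protocol on the other, and compare treated with control cells within each protocol.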